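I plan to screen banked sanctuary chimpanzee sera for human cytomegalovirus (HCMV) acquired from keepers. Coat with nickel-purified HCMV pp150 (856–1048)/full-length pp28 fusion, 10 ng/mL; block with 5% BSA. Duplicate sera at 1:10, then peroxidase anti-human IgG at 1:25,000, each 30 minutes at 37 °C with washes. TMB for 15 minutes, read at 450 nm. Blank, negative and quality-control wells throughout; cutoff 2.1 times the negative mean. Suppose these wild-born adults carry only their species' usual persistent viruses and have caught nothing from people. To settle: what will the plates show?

Let's follow a chimpanzee IgG molecule into the well. It survives frozen storage well, arrives barely diluted, and has 30 minutes to find something it recognises. If it was raised against the chimpanzee relatives of herpes simplex or Epstein-Barr virus, we expect it to wash away, since those viruses share too little sequence with pp150 and pp28 to give much signal.

But wild-born adults also usually carry their own cytomegalovirus, panine betaherpesvirus 2, a very close relative of HCMV. It encodes counterparts of both proteins, and lifelong infection maintains antibodies against them. Our molecule needs only one conserved patch on the fusion to stay bound. The anti-human conjugate then recognises it almost as it would human IgG, and TMB develops. The light coating may limit signal, but it cannot make shared epitopes specific, and our cutoff only allows for background.

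So we should expect many, probably most, sera to read positive despite no human transmission, with blanks and controls behaving normally. Using unexposed chimpanzees as negatives would merely inflate the cutoff. We can report these results only as cytomegalovirus-reactive antibody. To establish acquisition from keepers, we need species-discriminating PCR and sequencing, preferably on saliva or urine, with comparison to keepers' strains.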